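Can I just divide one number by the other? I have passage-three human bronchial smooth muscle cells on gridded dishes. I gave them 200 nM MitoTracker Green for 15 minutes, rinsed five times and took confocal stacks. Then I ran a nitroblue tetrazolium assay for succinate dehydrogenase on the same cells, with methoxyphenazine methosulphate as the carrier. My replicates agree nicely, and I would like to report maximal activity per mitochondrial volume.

**Best answer:** Your numerator is probably low. MitoTracker Green can reduce this activity, and neither rinsing nor your carrier prevents that. Replicates can agree because they share the bias.

Repeat with matrix-targeted GFP, such as CellLight Mitochondria-GFP, which appears to spare the enzyme. Image each cell, assay it, and divide its rate by its mitochondrial volume fraction. Use only the new volumes, since GFP tends to give larger ones than MitoTracker.

The evidence is limited and offers no standard correction, so check both labels against unlabelled sister dishes, with 20–30 cells per group.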